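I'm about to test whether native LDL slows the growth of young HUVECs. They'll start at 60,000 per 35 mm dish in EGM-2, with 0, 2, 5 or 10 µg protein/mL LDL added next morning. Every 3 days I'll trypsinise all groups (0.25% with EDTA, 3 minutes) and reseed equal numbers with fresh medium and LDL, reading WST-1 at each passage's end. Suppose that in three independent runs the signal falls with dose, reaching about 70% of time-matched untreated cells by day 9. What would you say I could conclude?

Let's start with what WST-1 assumes. It was developed on proliferating cell lines, where each cell reduces about the same amount of dye, so signal tracks number. Primary HUVECs can change size and metabolism under stress. For that to explain our result, LDL would have to cut dye reduction per cell by 30% without changing growth. That is possible, but slowed or senescent HUVECs usually enlarge, which would tend to hide a deficit. We also count cells to reseed them, so we already have an independent check.

Next we have trypsin. Routine passaging assumes that cells recover their surface proteins, and trypsin can clip LDL receptors. But we have three minutes of exposure against three days of culture, with receptors replaced over hours to a day. Every group gets the same treatment, so a brief loss of uptake would more likely weaken the effect than create a dose response. Passaging also helps us by keeping the controls from sitting at confluence.

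Then we have the LDL itself, which is well protected in plasma but less so in 2% serum. Fresh additions limit its age without excluding mild oxidation between feeds. That bears on which molecular species acts, though we would still be seeing a real consequence of adding the LDL.

So, with the counts agreeing, we can conclude that repeated exposure to LDL supplied in native form slows the net growth of young HUVECs in a dose-dependent way. Because we reset cell numbers at each passage, the 70% describes days 6 to 9, roughly half a doubling lost in that interval, and the counts will give us cumulative doublings. We would need further measurements to distinguish slower division from death or poorer attachment, to claim senescence, or to say that the active particle remained unoxidised.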